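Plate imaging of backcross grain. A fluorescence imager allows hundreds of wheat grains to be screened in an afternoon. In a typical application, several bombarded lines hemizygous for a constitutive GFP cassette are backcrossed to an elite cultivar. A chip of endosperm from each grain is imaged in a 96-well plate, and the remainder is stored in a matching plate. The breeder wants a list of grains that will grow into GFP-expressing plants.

However precise the imager, it reports only on endosperm. In bombarded wheat, the embryo may carry the insert without expressing it. Expect roughly a tenth fewer expressing seedlings overall, and none from some events, although rates for mature grain are uncertain. A Mendelian ratio among chips, whether 1:1 here or 3:1 after selfing, does not exclude this. Calibrate each event by germinating the remainders of both bright and dark grains. If a bright chips give fluorescent seedlings and b give dark ones, N bright chips predict N × a/(a+b) expressing seedlings. Confirm final selections on the plants themselves.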